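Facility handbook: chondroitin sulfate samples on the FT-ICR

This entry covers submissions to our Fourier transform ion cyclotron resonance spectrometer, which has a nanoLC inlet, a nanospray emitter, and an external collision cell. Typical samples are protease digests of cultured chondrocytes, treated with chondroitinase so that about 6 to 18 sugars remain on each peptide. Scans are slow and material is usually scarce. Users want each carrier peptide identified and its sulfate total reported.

1. Count sulfates from intact positive-ion precursors, because gentle spraying appears to preserve most sulfate. With neutral mass M and k disaccharides beyond the hexasaccharide, use (M − peptide − 993.2809 − 379.1115k)/79.9568.

2. Identify peptides by collisional fragmentation in that same run. These fragments shed sulfate and would undercount it.

3. Omit negative acquisition, which consumes time and sequences peptides poorly.

4. Compare elution profiles 79.9568 Da apart, since the evidence covers only one setup. Exact tracking suggests source loss. If this is substantial, reduce source and accumulation energies, and label earlier totals as lower bounds.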